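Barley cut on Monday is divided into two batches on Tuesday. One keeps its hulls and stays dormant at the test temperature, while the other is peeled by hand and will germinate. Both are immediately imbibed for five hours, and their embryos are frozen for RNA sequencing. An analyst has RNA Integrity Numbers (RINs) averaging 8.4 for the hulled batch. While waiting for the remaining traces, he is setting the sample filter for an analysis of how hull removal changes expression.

A filter hastily relaxed to 6 for the germinable batch could admit faulty extractions. To see why, write RIN as starting quality minus storage loss minus handling loss. With a shared harvest and matched extraction, the first and last terms should cancel between batches, leaving the difference in storage loss. That can reach about two units when one batch afterripens warm and dry for months, and brief imbibition does not remove it. Both barley batches waited one day, so this term cancels too. The analyst should retain his usual cutoff of 7.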